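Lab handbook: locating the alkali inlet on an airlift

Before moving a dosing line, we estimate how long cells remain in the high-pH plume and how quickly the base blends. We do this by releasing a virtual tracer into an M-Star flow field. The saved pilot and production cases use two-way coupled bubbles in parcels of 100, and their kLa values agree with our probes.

1. Read the third-law coupling exponent, n, before releasing any tracer. Parcel force is N^n times single-bubble force, so under M-Star's customary default of 0.5, 100 bubbles act like ten. Expect to lose half the circulation or somewhat more, distorting both exposure and blend times.
2. Do not accept the flow on probe agreement. Slow loops retain gas, which keeps kLa plausible.
3. Recompute with n = 1 and the smallest parcels you can afford. This should restore pilot velocities. Confirm velocity, holdup and kLa individually against N = 1.
4. Examine the production case for surface instability and gas fractions exceeding one, because full coupling concentrates force. If necessary, try 0.9, remembering that these parcels then deliver only about 63% of their force.
5. With any reduced exponent, vary N and fit mean velocity to U = U₁N^β. U₁ gives a rough individual-bubble estimate for judging the shortfall.
6. Validate the chosen N and n against measured circulation and holdup, then compare inlets. Matching one blend time does not establish the local flow that carries the plume.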